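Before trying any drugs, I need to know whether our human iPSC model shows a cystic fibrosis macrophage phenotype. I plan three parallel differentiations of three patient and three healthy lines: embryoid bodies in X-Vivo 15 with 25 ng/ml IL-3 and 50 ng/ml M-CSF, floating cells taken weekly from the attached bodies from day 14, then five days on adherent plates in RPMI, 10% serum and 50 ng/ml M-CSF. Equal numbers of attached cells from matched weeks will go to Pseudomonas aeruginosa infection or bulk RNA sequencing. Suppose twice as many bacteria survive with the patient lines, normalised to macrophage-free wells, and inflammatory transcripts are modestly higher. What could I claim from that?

I'll follow the cells first, since a difference in composition could masquerade as a difference in function. IL-3 and M-CSF drive myeloid production, and harvesting floating cells leaves most stromal and undifferentiated material attached. Five days in serum and M-CSF then favours macrophage maturation, while taking only attached cells leaves most remaining progenitors and granulocytes behind. To explain the result, a substantial contaminating population would have to survive both selections preferentially across the patient lines. With harvest weeks and attached cell numbers matched, I think that unlikely, and the sequencing will show any major lineage imbalance.

Next I follow the bacteria. They can multiply outside the cells, be engulfed and killed, or survive inside. Macrophage-free wells account for inoculum and growth in the medium, but the final count still combines these fates. Provided I recover both the supernatant and the cell-associated bacteria, twice the survivors means poorer net control. That is only one bacterial doubling, so reduced uptake, slower killing or earlier macrophage death could each produce it. All would be phenotypes, but this count cannot separate them.

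The RNA comes from parallel, apparently uninfected cells, so I read it as baseline inflammatory tone. Tracing both measurements back to their source, I reach three donors per group, whose genomes differ beyond CFTR. Background could plausibly produce modest transcript shifts, although it is less likely to explain a bacterial defect shared by all three patient lines.

If the pattern holds across lines, I would claim that the patient-derived macrophages show a cystic fibrosis-like phenotype, with impaired control of Pseudomonas and modestly raised basal inflammatory transcription. That is a reasonable basis for starting drug tests, using bacterial survival as the main readout. I would reserve the claim that CFTR loss causes it for a gene-corrected comparison or specific rescue.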